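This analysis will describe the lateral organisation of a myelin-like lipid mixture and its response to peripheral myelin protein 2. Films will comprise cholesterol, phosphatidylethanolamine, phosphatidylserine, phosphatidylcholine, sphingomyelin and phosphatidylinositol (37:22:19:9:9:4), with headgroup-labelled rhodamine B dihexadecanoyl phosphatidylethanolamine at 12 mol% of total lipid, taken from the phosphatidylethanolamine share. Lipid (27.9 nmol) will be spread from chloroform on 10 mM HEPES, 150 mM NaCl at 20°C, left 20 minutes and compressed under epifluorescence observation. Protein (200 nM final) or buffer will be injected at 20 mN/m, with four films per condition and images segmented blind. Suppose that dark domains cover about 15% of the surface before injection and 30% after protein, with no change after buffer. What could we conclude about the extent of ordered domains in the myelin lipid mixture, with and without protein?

Let's start with what is in the film. We normally read dark areas as ordered domains because a trace probe, usually at 1 mol% or less, is excluded from them. Here the probe is 12 mol%, about one molecule in eight, and replaces over half the phosphatidylethanolamine. We have exchanged a small zwitterionic headgroup for a bulky, net anionic one, raising anionic lipid from 23 to 35 mol%. That is enough to alter packing and phase separation, as well as binding of the strongly cationic P2.

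Next we should ask whether dark still means ordered. At roughly 0.5 nm² per lipid, the dyes are about 2 nm apart, well within the range for energy transfer and self-quenching. If P2 gathers anionic lipids, it can concentrate the probe and quench it further. A dark patch could then be dye-poor ordered lipid, quenched dye-rich lipid or protein displacing the dye. The buffer control shows that the change requires protein, but it contains the same altered mixture and cannot separate these explanations.

We can therefore conclude only that P2 doubles the dark area in this heavily labelled film. We cannot assign 15% and 30% ordered area to the myelin mixture, or even conclude that P2 increases its order. We should repeat with roughly 0.1–0.5 mol% probe, restore the unlabelled phosphatidylethanolamine, and check that coverage is independent of probe concentration, ideally alongside Brewster angle microscopy of unlabelled films.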